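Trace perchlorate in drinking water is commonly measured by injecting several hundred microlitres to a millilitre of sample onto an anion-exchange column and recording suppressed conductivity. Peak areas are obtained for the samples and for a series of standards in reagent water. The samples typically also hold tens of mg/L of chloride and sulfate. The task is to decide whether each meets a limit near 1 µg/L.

The usual calculation divides sample area by the calibration slope, which wrongly assumes that perchlorate responds alike in both waters. In samples, it emerges distorted on the tail of the major anions.

Let the slope be s and the fraction of signal recovered be f. Concentration c gives area fsc, so the reported value is m = fc. Hence c = m/f, and a limit L is exceeded whenever m > fL. Replication cannot remove f.

Larger injections enlarge the tail, and smaller peaks lose proportionally more. Near 1 µg/L, f may be only 0.5–0.7, so a precise 0.8 could mean roughly 1.1–1.6 µg/L.

This is not seen consistently between laboratories, so determine f yourself. Spike comparable perchlorate-free water at L and at a higher level, and divide each response by that of an equal reagent-water standard. Repeat at several volumes, seeking 0.85–1.15 at L with adequate sensitivity. Failing that, dilute if possible or use validated barium/silver/hydrogen-form cartridge cleanup. Treat corrected values above L as probable exceedances until matrix-matched calibration or mass spectrometry confirms them.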